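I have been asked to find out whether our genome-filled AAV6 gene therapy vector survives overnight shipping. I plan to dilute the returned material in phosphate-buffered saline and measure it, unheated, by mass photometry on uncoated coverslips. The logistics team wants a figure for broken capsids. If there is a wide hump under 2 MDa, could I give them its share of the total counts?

First I need to know whether that hump represents particles. Unheated, full rAAV8 in this buffer on bare glass gives broad counts under 2 MDa even when ultracentrifugation finds nothing smaller than a capsid. That isn't established for AAV6, but if it behaves alike, I would blame the courier for damage that never occurred.

The instrument scores arrivals on the glass as positive masses and departures as negative ones, so I will plot both. Using the capsid mass window and its negative mirror, I will calculate departures/(arrivals + departures) for each sample. In rAAV8 that comes to roughly 40%, and the misleading hump appears on both sides of zero.

I also need a matched buffer blank. A hump there sends me to the buffer or instrument. A mirrored hump that needs capsids and follows their departures cannot be removed by subtracting that blank.

If departures are rare or I see a distinct positive peak, I will test for DNA with and without nuclease. I will report broken capsids only if sedimentation velocity ultracentrifugation confirms smaller species.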